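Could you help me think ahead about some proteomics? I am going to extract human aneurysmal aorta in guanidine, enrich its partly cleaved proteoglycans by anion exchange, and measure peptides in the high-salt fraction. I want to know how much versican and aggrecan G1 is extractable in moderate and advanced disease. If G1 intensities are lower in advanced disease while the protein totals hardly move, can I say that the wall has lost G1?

You could not say so from that fraction alone. In this tissue, G1 peptides from both proteins are weaker in the high-salt fraction than in the starting extract, even though proteoglycans as a whole are enriched. Versican's cleaved G1 fragment, versikine, is separated from that fraction by the gradient, so more cleavage can look like less G1. The same explanation is likely for aggrecan but is not established. Steady totals do not settle the matter, since G3 signal tends to rise on enrichment and totals can hide a G1 deficit.

Here is how I would proceed.

1. Dialyse every extract into 20 mM HEPES with 150 mM NaCl at pH 7.5, and hold back a portion before it touches the column. This is the step that matters most, because that portion supplies your G1 measurement.
2. Fractionate the rest on DEAE. Keep the flow-through, the early peak at 250–600 mM NaCl and the late peak at 650–900 mM, finding the peaks with absorbance at 280 nm and a dimethylmethylene blue assay.
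3. Deglycosylate the samples, and digest portions for mass spectrometry overnight at 37 °C, using a 1:10 ratio of trypsin to protein.
4. Plot intensities along each protein in 50-residue bins, and report G1 and G3 next to the totals. Do not treat G3 as a count of intact molecules, because fragments yield the same peptides.
5. Check your own material, as the pattern comes from limited thoracic aneurysm data. For two or three patients at each stage, probe equal protein amounts of deglycosylated extract, flow-through and both peaks with G1 antibodies. Look for small bands that stand out in the extract and fade in the late peak.

Claim a fall in extractable G1 with advanced disease only if you find it in the portion you held back.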